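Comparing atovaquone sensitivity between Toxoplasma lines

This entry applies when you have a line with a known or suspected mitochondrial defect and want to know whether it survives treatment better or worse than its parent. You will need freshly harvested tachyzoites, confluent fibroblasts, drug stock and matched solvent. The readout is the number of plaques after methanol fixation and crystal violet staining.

1. Allow 4–5 hours for invasion, then apply drug continuously, because washout measures recovery instead.
2. Fix separate solvent plates at days 5–7, before plaques merge.
3. Examine treated spares for healthy vacuoles on days 5 and 7, since slow survivors can leave wells looking empty.
4. Most importantly, hold all treated scoring plates until about day 12, so survivors can form plaques. Evidence for this timing is limited, so verify it on the spares.
5. Calculate 100 × treated plaques / solvent plaques per line to correct for plating efficiency.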